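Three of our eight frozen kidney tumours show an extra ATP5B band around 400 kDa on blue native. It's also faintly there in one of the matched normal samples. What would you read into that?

My best bet is free F1, the catalytic head of ATP synthase, released by the Coomassie in the blue-native run or during freezing, thawing or extraction. The dye can detach some F1 from Fo in some samples and not others, mimicking an assembly defect. F1 contains ATP5B and runs at about 370 to 400 kDa. Its presence in a normal sample makes me wary of calling it tumour specific, and three of eight versus one of eight is too small a difference to interpret.

A real assembly defect is possible, though. F1 accumulates when mtDNA expression is impaired, and kidney tumours often have depleted or mutated mtDNA. I would check in this order:

1. Compare sample histories. Look at ischaemia time, storage, previous thaws and necrosis, along with tumour subtype. If the positive normal belongs to a positive tumour, shared handling is especially likely.

2. Run the same extracts on blue-native and high-resolution clear-native gels. For the latter, omit all Coomassie and put 0.05% deoxycholate and 0.02% DDM in the cathode buffer. A band seen only with dye suggests an artefact.

3. If it persists, extract new pieces of positive and negative samples together. Still on clear native, compare digitonin at 4 to 6 g/g protein with DDM at 1 and 2.5 g/g. A band that disappears under gentler conditions points to breakage during extraction. Include a deliberately thawed and refrozen normal to see whether handling reproduces it.

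4. Confirm its identity. Free F1 should contain ATP5A but lack peripheral stalk subunits such as b or d. ATP hydrolysis in the gel would support this, although it cannot distinguish breakage from failed assembly.

5. Quantify it as a fraction of total ATP5B in each clear-native lane, using unsaturated exposures. Mitochondrial content varies greatly, being low in clear cell carcinoma and high in oncocytoma, so a stronger band may simply reflect more enzyme.

6. Probe the other complexes. Reduced I and IV with preserved II would suggest an mtDNA problem and justify measuring copy number and sequencing, including MT-ATP6 and MT-ATP8.

If the band persists in the same tumours under gentle extraction without Coomassie and tracks an independent mitochondrial defect, it is worth pursuing, ideally in fresh tissue. For now, I would report it as an ATP5B-containing subcomplex consistent with F1.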